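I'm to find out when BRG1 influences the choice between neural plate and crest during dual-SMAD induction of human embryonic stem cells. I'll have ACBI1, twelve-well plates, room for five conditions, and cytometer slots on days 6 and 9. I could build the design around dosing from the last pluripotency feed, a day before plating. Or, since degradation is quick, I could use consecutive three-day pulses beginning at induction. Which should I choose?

The pulses look tidy, but the earliest begins at the same instant as the instruction to differentiate. None of those cells would meet the signal already lacking the regulator.

That leaves a hole in any timing experiment. Function is lost some time after a drug goes in, so an early decision can slip through before even the first pulse bites. With BRG1 it's probably either leftover protein or chromatin that is slow to change, and I can't say which.

What is known for this protocol is that starting ACBI1 on day 0 or later leaves NGFR, PAX3 and MSX1 at baseline on day 9, whereas starting 24 hours ahead raises them. All my pulses could come up blank, and I'd report that no sensitive period exists.

I'll take the first design, since quick degradation doesn't replace pretreatment. Using 0.5 µM, renewed daily, my five conditions will be vehicle, day −1 to 9, day 0 to 9, day −1 to 0, and day −1 to 3. That moves only one end of the exposure at a time.

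On a spare plate I'll verify BRG1 loss, OCT4 and NANOG at induction, and BRG1's return within a day of each washout. I'll count crest as NGFR-positive cells lacking both SOX2 and PAX6. The day 3 washout should match continuous treatment, while the day 0 washout should give no extra crest, as expected if depletion must both precede the cue and continue past it.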